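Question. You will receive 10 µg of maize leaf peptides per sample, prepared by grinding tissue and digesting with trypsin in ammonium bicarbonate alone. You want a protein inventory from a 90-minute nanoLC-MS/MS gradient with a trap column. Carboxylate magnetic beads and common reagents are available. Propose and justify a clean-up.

Model answer. The obvious worry is loss to tube walls, but with 10 µg that fraction is small.

A prepared extract can also bring along reagents that quench its measurement. Acidic, lactate-rich culture fluid shows the pattern when it dims fluorescent sensor bacteria, by an unknown mechanism. In SP2 bead clean-up, detergent residue is the probable offender: 5% SDS is tolerable with 250 ng of peptide, yet 1% with 10 ng forfeits roughly three quarters of identifications. Such scarce digests do better with 0.01–0.1% mixed-length polyethylene glycol as carrier.

That interference requires detergent, and these samples never meet any. Nor does the polymer improve identifications at 10 µg. I would use plain SP2, binding to 300 µg of beads in 95% acetonitrile, washing twice with acetonitrile, and eluting twice in 2% acetonitrile.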